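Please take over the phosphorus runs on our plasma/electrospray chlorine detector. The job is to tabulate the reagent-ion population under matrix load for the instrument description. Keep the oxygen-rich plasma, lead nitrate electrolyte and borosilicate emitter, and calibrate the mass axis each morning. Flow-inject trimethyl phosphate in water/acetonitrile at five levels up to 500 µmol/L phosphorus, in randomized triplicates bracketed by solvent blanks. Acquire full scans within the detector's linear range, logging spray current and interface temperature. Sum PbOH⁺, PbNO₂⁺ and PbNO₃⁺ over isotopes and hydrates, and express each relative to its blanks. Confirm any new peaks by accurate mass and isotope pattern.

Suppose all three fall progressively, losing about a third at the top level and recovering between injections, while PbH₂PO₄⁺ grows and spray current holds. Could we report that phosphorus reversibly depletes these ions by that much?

Before assigning the loss to phosphorus, we need to ask what else could lower three signals together. In an oxygen-rich plasma, trimethyl phosphate should give phosphorus oxides and acids. Phosphoric acid can then react with the lead reagent ions, displacing water, nitrous acid or nitric acid to form PbH₂PO₄⁺. The proposed pattern therefore has a plausible chemical route.

A weakening spray is the first alternative. Steady current does not prove steady ion transmission, but it argues against emitter failure, and randomized injections with recovering blanks make drift or accumulating deposits poor explanations. Borosilicate attack would concern us if we were generating hydrogen fluoride, but this sample contains no fluorine. Could the added organic load alter the plasma? At the top level we add only 1.5 mmol/L carbon, against roughly molar quantities from acetonitrile, so that is unlikely.

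Next come measurement effects. A temperature change could redistribute ions between bare and hydrated forms, but we log the temperature and sum the hydrates. Summing isotopes likewise captures each species, while accurate mass and isotope patterns support the product assignment. Operating within the linear range addresses detector saturation. Transmission can vary with mass, so the product's gain need not equal the reagents' loss. However, comparing each ion with its own blanks largely cancels that bias.

Finally, what does the wording commit us to? We are describing the detected reagent-ion population under a stated phosphorus load. We are not claiming an equivalent loss of chlorine sensitivity, which would need its own measurement. Recovery between injections supports reversibility at the instrument level, as fresh reagent ions replace those consumed, without requiring the reaction itself to run backwards.

I'm fairly confident that the risk of an instrumental artefact is small. We can proceed as planned and, given those results, report that phosphorus, supplied as trimethyl phosphate at 500 µmol/L, reversibly depletes these ions by about a third under these operating conditions.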